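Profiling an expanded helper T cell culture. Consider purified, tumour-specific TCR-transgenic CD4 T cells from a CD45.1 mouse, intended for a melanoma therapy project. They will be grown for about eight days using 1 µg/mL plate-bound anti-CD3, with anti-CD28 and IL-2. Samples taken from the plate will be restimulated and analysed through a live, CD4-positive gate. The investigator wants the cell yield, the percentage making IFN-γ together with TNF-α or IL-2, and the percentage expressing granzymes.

A CD4 gate misleads when many of the cells of interest fall outside it. That happens a week after preactivated SMARTA cells enter cyclophosphamide-treated mice with melanoma lung metastases, where donors must be identified by congenic marker before CD4 is examined. Strong anti-CD3 stimulation also yields a CD4-negative minority in culture.

These cells, however, come straight from a plate with a weak anti-CD3 stimulus. Almost all keep CD4 under such conditions, so the ordinary gate misses very few. The procedure is the standard one.

1. Resuspend the culture, measure its volume and count the viable cells. This provides the total from which yield is calculated.
2. Set aside an unstimulated aliquot for phenotype, granzymes and cytokine background.
3. Restimulate another aliquot with cognate peptide and antigen-presenting cells, including a secretion inhibitor according to the laboratory's usual protocol. Use presenting cells that can be distinguished from the cultured cells.
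4. Stain for viability and surface markers. Then fix, permeabilise and stain for the cytokines and granzymes.
5. Gate on singlets, live cells and CD4-positive cells, excluding any added presenting cells. Set the cytokine boundaries with the unstimulated aliquot and the granzyme boundaries with the usual staining controls.
6. Multiply the viable cell total by the CD4-positive fraction of the unstimulated aliquot to obtain the yield.
7. Express cells making IFN-γ with TNF-α or IL-2, and cells containing granzymes, as percentages of the CD4 gate.
8. File the purity and CD4 plot with the results, since they will document the input if the batch is transferred.

Recovering these cells from a tumour later would be a separate measurement with its own gating needs. For the culture described here, keep the CD4 gate and report the yield and percentages as planned.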